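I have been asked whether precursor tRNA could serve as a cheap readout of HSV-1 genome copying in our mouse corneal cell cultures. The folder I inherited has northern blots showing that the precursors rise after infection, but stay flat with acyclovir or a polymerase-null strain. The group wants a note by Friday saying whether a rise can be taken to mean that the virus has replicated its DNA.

Normally I would accept a drug and a knockout that agree, but these two share a side effect. Both leave few templates and therefore much less viral RNA. Cells responding to the amount of viral expression would give me the same blots.

So I need a virus that cannot replicate yet transcribes heavily. I'll request an existing ICP4 mutant and run it beside mock, wild type and both blocks, measuring genomes by qPCR and scoring precursors apart from mature tRNA.

I can't assume it transcribes well in mouse cells. For every condition, I'll add spike-ins to equal amounts of total RNA before ribosomal depletion, check that rRNA is steady, and calculate viral reads divided by spike-in reads, times one million. Library size won't do, because host shutoff varies.

If the mutant raises precursors without amplifying its genome, and a second assay agrees, our readout cannot certify replication. That wouldn't prove RNA amount is the trigger. If it fails, dependence stays plausible but confounded, unless some nonreplicating infection matches an inducing one in viral RNA.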